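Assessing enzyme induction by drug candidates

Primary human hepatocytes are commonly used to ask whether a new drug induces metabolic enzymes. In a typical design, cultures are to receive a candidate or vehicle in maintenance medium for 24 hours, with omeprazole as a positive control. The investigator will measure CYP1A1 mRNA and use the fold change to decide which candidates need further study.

Fold change can understate induction if medium already stimulates the controls. One HepG2 AhR reporter line gives approximately 200–300 times more signal after four hours in light-protected, serum-free DMEM than in PBS, and FBS reduces this unpredictably. That warrants checking hepatocytes.

Run triplicate vehicle and omeprazole wells for four hours in fresh medium and in pure adult human serum, on two separate days. Retain the medium if both runs show a baseline near serum's and good induction. Otherwise, use four-hour exposures in the fluid with larger repeatable fold induction, and select candidates after confirming their order in a second fluid.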